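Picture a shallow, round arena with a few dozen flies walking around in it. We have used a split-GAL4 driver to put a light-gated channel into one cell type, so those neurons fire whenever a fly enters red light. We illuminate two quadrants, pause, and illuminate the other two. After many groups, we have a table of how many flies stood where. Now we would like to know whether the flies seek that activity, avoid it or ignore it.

Most of you would calculate lit minus dark, divide by the total, and ask whether that differs from zero. You would be assuming that the flies don't care about the lamp. Yet flies with the effector and an empty split-GAL4, whose two halves have no enhancers, can consistently gather in red light. Suppose they score plus 0.3 and your line scores zero. Your neurons have pushed the flies away by 0.3, and you were about to call them neutral. Repeating the experiment only makes you more confident of the mistake.

So cross that empty split driver to your effector stock. Ordinary empty GAL4 won't serve, because it can lack the attraction. Raise, feed and illuminate both genotypes alike, retinal included, and alternate their runs. Take one score per group, subtract the control mean from the experimental mean, and put a two-sample confidence interval around the difference. Reliably negative means relative avoidance, and reliably positive means relative approach. Neutrality requires an interval inside limits you chose beforehand.

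We have little evidence on how widespread this attraction is, so measure it in your own arena.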